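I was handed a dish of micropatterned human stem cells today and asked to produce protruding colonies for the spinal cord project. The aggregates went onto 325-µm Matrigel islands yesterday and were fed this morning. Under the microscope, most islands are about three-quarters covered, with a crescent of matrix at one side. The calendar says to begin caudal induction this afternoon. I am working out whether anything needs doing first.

I would need to reseed if the islands had already filled, because induction at that stage mostly gives domes, even when SOX2 and T look right. Mine are more than half covered and still have open matrix, so that concern does not apply and the calendar stands.

I will add 10 µM SB431542 and 3 µM CHIR99021 this afternoon and renew the medium daily for three days. Then I will do the normal confocal check from the side, looking for a localized protrusion on a flat base.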